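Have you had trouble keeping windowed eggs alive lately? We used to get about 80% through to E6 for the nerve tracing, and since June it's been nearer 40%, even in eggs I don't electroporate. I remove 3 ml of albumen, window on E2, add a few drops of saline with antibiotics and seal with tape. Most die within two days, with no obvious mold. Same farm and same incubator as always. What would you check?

With a drop starting in June, I'd first suspect that the eggs are getting too warm before they reach your incubator. Summer heat during transport or storage weakens embryos, and heat-stressed or aging flocks lay poorer eggs, even at the same farm. Ask whether the flock or delivery changed, arrange an early morning pickup, store at 13 to 16°C, and set within a week.

Next I'd check the incubator, since a warm room can make it overshoot and air conditioning can dry it out. Put an independent logger at egg height for two days, aiming for 37.5 to 38°C and about 60% humidity or a little higher after windowing. Look for lifting tape too, because windowed eggs dry quickly. Third is bacterial contamination, which kills without visible mold. Replace the saline and antibiotics, and clean the water tray.

To separate these, split one delivery into about 20 unopened eggs, 20 windowed as usual, and 20 windowed with fresh solutions and a new roll of tape. Candle the unopened ones at E4 and open them at E6. If they also die, the problem is the eggs or incubator, and a dozen set in a neighbor's incubator will tell you which. If only the usual windowing group does badly, blame the old supplies. If both windowed groups suffer, suspect drying or embryos too fragile to tolerate handling.

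It's also worth cracking half a dozen on arrival. A blastoderm much wider than the usual 3 to 4 mm means development began in transit, while watery albumen suggests warm or prolonged storage. Stage the embryos at windowing as well, since unusually advanced or uneven development is another clue to heat.

Meanwhile, take only 2 ml of albumen if that lowers the embryo enough, keep windows small, and set extra eggs so you can choose healthy ones. If the incubator checks out and fresh supplies don't help, run a batch from another farm alongside yours.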